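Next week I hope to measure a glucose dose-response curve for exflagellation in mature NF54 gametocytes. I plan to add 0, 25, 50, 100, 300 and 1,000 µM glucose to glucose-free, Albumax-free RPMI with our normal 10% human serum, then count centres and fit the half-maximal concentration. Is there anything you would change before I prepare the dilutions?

Yes, cut the serum to 0.1%. At 10%, your zero already holds an estimated 500 µM glucose. The response reaches half its maximum near 100 µM and levels off near 300 µM, so your curve would be flat.

Don't remove serum altogether, because exflagellation then varies badly between runs, even at high glucose. Keeping 0.1% adds only about 5 µM and gives you both a baseline with no exflagellation and a full plateau. Make every wash and every dilution with 10 µL of serum per 10 mL.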